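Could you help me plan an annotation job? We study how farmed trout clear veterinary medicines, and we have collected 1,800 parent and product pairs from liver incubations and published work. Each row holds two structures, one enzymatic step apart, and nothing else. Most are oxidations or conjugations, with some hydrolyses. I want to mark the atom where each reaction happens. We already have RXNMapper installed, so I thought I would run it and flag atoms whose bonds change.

Your rows omit co-reactants, so added oxygens and conjugate groups have no source. RXNMapper can fill those positions with existing atoms, inventing bond changes. That probably explains why, on such records, you should expect roughly 15 to 20 percentage points fewer exact labels than with maximum common substructure (MCS) alignment, and about triple the partly correct ones. LocalMapper does about as well as MCS.

Start from MCS, then apply rules to find where each reaction begins.

1. Set aside multistep records, simultaneous transformations and chiral inversions. Standardise charges and tautomers, compare heavy-atom counts and test subgraph containment.
2. If the product is larger and contains the parent, label atoms gaining a neighbour. For carnitine conjugation, label the carboxyl carbon. Detect glutathione beforehand, since bond orders can change, and label the atom receiving its sulfur.
3. If the product is smaller and contained in the parent, label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, label the carbonyl carbon, or the phosphorus or sulfur of inorganic esters.
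4. Treat the remainder as complex. For oxidative dehalogenation, label the halogen-bearing carbon. Where skeletons match completely, label changes in hydrogen count or charge. Otherwise, loosen the MCS and label changed environments. Label both carbons in epoxide hydrolysis and the carbonyl carbon in lactone hydrolysis.
5. Add symmetry-equivalent atoms and record which rule fired.
6. Hand-label n = 1.96²p(1−p)/e² random pairs, about 140 for expected accuracy p = 0.9 and margin e = 0.05. Direct further review at complex cases, which fail most often.

The evidence for the mapper ranking is narrow, so test it on that sample. Report exact, partial and neighbour-only matches separately, because accepting any overlap flatters RXNMapper. Inspect partial matches for parent atoms placed inside added groups.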